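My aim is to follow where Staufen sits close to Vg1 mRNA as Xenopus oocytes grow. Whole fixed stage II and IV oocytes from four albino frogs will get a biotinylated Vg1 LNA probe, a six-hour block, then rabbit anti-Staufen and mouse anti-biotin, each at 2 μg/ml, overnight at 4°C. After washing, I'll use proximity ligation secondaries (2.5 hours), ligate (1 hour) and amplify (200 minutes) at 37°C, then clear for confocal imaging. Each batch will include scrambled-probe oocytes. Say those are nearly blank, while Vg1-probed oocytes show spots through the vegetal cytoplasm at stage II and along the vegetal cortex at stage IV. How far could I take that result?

A spot needs both antibodies in close proximity, so your nearly blank scrambled controls would argue strongly against endogenous biotin, autofluorescence or the two antibodies simply sticking together. They leave one narrower possibility, which is that stray rabbit antibody beside correctly bound probe traces out the RNA whether or not Staufen is there. To explain the whole pattern, it would have to land within roughly 40 nm of the probe often enough to rival specific binding. With a reasonably specific antibody at 2 µg/ml, a six-hour block and washing, I would expect a minor contribution, particularly as Staufen is an established component of Vg1 particles. Vg1-probed oocytes given matched nonimmune rabbit IgG would measure that background directly.

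I would also consider access. Stage IV oocytes are large and yolky, and clearing improves imaging without helping the earlier entry of antibodies and enzymes. Deep complexes could therefore be underdetected. However, limited penetration alone would give a rim around the whole oocyte, so it would not explain a specifically vegetal signal. It mainly limits what you can say about an empty interior or total spot numbers between stages.

You could reasonably conclude that Staufen lies within a few tens of nanometres of Vg1 mRNA in the vegetal cytoplasm at stage II and at the vegetal cortex at stage IV. That fits the known movement of Vg1 and supports Staufen accompanying it during localisation and after arrival. It would not establish direct binding, show that Staufen is required for transport or anchoring, or tell you what fraction of transcripts carry it.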